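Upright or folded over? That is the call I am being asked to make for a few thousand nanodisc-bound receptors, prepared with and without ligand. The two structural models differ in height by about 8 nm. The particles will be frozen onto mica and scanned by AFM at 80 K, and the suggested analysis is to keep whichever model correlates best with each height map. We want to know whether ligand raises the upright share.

At 80 K, these receptors are frozen in place, so the last scan line meets the same pose as the first. That settles my choice of method.

The trouble with best-match fitting comes in liquid, where a molecule shifts and rocks while the lines are being collected. In simulations of a mobile membrane complex, it wipes out over half the exact-state accuracy, and for such movies I would turn to a classifier and denoiser trained on jittered lines. My particles are static objects, and 8 nm is an enormous height contrast for AFM. Static templates suit them.

I will flatten each field, zero it on the mica, and crop the isolated receptors. Then I will render both models with our tip geometry, search over position, tilt and in-plane angle, and calculate the normalized correlation at each placement. The top score gives the label and the pose together.

I am going ahead with the suggested fit, and will report upright counts divided by total counts for the ligand and control preparations.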